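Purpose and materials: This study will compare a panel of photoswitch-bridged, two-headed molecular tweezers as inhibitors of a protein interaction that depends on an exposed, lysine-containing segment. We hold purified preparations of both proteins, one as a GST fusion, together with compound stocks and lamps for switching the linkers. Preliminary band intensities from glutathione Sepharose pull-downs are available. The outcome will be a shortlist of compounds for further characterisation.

The shortlist will rest on fluorescence anisotropy in solution. These compounds can adhere to glutathione Sepharose, so band intensities may overlook good inhibitors and favour those that avoid the resin.

1. We will expose bait-free beads to prey plus each compound. Persistent colour or compound-dependent prey retention will exclude the corresponding pull-down data, while the compound stays in the study.

2. We will commission a Cy5-labelled peptide covering the segment, allowing for synthesis time, and use it at 50 nM in PBS.

3. A saturating titration of partner protein with solvent alone will define the reference KD.

4. Compounds will be irradiated at 520 nm for E or 365 nm for Z. Each isomer will be preincubated with fresh peptide at one shared, soluble concentration, initially 20 µM. Partner will follow, because a tight complex formed beforehand may not be displaced. Since order is irrelevant at true equilibrium, we will fix incubation times and watch for drift.

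5. The titrant will contain peptide and compound at their sample concentrations to prevent dilution.

6. We will fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F and x are total peptide and partner, and r0 and rmax are the anisotropies at zero and saturating partner.

7. We will record total intensity, measure free dye with compound, and check for aggregation. Quenching alone will not count as inhibition.

8. The endpoint will be apparent KD divided by reference KD, which is neither an IC50 nor a Ki. The largest reproducible ratio will lead the shortlist, and compounds indistinguishable from solvent will be dropped. We will extend unsaturated curves where possible and declare ties where confidence intervals cannot separate candidates.

The approach has been tested narrowly and detects inhibitors better than it orders them. Peptides may also miss whole-protein isomer effects, so compounds passing step 1 will be confirmed in full-length pull-downs. We will make no claims about existing complexes or cells.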